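There is a macrophage in the mouse colon that lacks CD64, the very protein we use to recognise macrophages. It also wears the markers of dendritic cells, so a sorting rule that serves well in the small intestine counts it as one. A rule is only known to be exclusive where somebody has looked.

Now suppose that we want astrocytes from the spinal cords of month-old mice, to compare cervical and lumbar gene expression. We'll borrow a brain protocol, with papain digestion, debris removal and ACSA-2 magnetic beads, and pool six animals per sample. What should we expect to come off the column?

Again we're carrying a definition into new territory. ACSA-2 is our sorting rule, and any other cord cell that binds it is our macrophage. We would overcount astrocytes and assign them its genes.

We even have a suspect. In forebrain at this age, the method can deliver just 60% astrocytes, with a third being O4-positive oligodendroglia, probably because some share the antigen. Taking those out first gives roughly 85% astrocytes and 6% O4-positive cells. Those are provisional numbers, and for cord I can offer only a suspicion. So split a suspension from each level. Run half through an anti-O4 bead column before ACSA-2 labelling, and select the rest directly. Stain both eluates for O4, and adopt depletion unless those cells are already rare.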